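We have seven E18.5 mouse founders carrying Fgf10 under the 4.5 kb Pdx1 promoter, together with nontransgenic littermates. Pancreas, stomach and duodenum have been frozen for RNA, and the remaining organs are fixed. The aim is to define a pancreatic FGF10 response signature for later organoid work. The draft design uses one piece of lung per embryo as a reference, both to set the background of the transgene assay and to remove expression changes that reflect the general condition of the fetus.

Subtracting the lung changes could remove real FGF10 targets from the signature, and a background set on lung could make expressing samples look negative. Early lung weakly expresses PDX1. FGF10 appears to preserve and expand cells that would normally turn the promoter off, so expect malformed, transgene-expressing lung in roughly half of founders.

The analysis will proceed in this order.

1. We will list foregut derivatives that respond to FGF10, using receptor expression and knockout phenotypes. Lung is an expected expression site. Other candidates will be checked for faint PDX1 at bud stages, since absence at E18.5 does not clear them.
2. We will retrieve every founder's lungs and inspect them for enlarged lobes and widely spaced terminal branches.
3. All five lobes will be processed and recorded separately. This matters most, because only one may be affected and a single piece could look reassuringly normal.
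4. Each lobe will receive transgene-specific RT-PCR suited to fixed tissue, with a control lacking reverse transcriptase. In situ hybridization at several levels will locate producing cells, which may form small clusters within a much larger altered region.
5. Matching organs from nontransgenic littermates will set assay background. Normal-looking transgenic lobes will be secondary comparisons, as they may have been exposed earlier.
6. We will count affected independent founders, since recurrence implicates the construct. The chance of at least one case is 1 − (1 − p)^n, about 99% for seven founders if p is one half. That frequency rests on little evidence and refers to visible malformation, so transcript detection will be tallied separately.
7. We will co-stain for FGF10 and PDX1. Persistent PDX1 would support progenitor maintenance, although repressor elements missing from the promoter could also contribute.
8. We will derive the signature by comparing transgenic with nontransgenic pancreas, treating founders as replicates. No gene will be discarded merely because it also changes in lung.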